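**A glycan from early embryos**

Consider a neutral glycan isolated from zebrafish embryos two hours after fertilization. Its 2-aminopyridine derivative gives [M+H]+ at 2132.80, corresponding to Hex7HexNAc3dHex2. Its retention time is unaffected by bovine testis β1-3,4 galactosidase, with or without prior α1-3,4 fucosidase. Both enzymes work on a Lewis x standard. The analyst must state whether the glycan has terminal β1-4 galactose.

The seven hexoses are what catch a specialist's eye. A glycan with one core GlcNAc and two Lewis x antennae needs only five, namely three mannoses and two galactoses. The remaining two may be β1-4 galactoses capping the antenna galactoses. Such caps withstand the bovine enzyme despite its stated specificity, and they also prevent fucose removal. An unchanged peak is thus just what a fully capped glycan would give, however well an uncapped standard digests.

Because extra mannose or different branching could explain the count, the analyst should seek a Hex2HexNAc1dHex1 antenna fragment by MS/MS. Linkage then requires a β1-4-specific galactosidase verified on a known Galβ1-4Gal glycan. Treatment with that enzyme, then fucosidase, then galactosidase again should remove about 324, 292 and 324 Da if both antennae are capped. Each step needs an inactive-enzyme control. The behavior of other galactosidases cannot be inferred from the bovine one, and where none can be verified, authentic standards or methylation analysis with NMR are needed.

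The correct entry is "resistant, unresolved" until such evidence supports "present" or excludes the residue.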